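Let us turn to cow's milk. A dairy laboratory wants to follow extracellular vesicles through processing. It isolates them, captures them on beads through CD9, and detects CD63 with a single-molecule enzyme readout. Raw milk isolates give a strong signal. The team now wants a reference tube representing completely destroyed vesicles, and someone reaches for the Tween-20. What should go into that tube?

Ask yourselves whether the antibodies can tell a sphere from a torn patch of membrane. If both proteins are present, either will count. Tear one vesicle into a few large patches, and you may get several counts. That is probably why concentrated Tween-20 can double or nearly triple a two-marker signal.

You want patches too small to hold both proteins, so your starting choice is about 20 minutes of sonication, kept cool, with no detergent. A short pulse is not dependable.

Now, that guidance rests on slim evidence from plasma vesicles and a different marker pair. For milk, you must check it. Sonicate matched portions for 0, 5, 10, 20 and 30 minutes, and assay equal amounts. Subtract the blank from every reading, then divide each by the blank-subtracted untreated value. Use the shortest treatment where that ratio bottoms out near zero. Ideally, also show that CD9 and CD63 are each still measurable alone, because ruined epitopes would look like success.

And remember this when the processing samples arrive: a higher reading need not mean more intact vesicles.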